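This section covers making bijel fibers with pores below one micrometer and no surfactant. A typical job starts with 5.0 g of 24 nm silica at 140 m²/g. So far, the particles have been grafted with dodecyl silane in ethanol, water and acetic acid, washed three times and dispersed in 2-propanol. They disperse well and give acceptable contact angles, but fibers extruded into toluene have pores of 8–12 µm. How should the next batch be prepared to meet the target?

The essential change is to bring the particles to pH 7–8 while they are still in water. This can shrink the domains about tenfold.

1. Calculate silane as target fraction × mass × specific area × silanol density / Avogadro's number. With 4 silanols/nm², 5.0 g needs 0.60 mmol for 13% or 0.79 mmol for 17%. Graft both at 70 °C, because the best coverage depends on pH.
2. Centrifuge and redisperse in water three times, then measure the pH. Expect about 3, because washing leaves some acid behind. Save a little as a reference.
3. Split each batch and add 0.1 M NaOH dropwise until the portions hold at pH 7 and pH 8. Trust the meter over a calculated volume, and avoid overshooting, since silica dissolves above pH 10. This final aqueous pH influences charge even in alcohol. Good contact angles are no reason to skip the step, as they barely register the change. Keeping charge low to speed adsorption also leads the wrong way.
4. Centrifuge and redisperse twice in 2-propanol to replace the water, finishing at 30–40 wt%.
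5. Confirm near-primary particle size and more negative electrophoretic mobility than the reference. Even a modest shift can accompany much finer pores.
6. Mix 16 wt% particles into about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, since near-critical mixtures favor connected domains. Extrude into toluene, starting with 13% at pH 8 and 17% at pH 7.
7. Measure confocal pore sizes from center to edge, because rims can mislead. For imaging only, use hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide, as pure hexane can disintegrate fibers.

These settings rest on one silica and liquid system, and the mechanism remains unproven. More charge may not always help, so repeat the grid whenever materials change.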